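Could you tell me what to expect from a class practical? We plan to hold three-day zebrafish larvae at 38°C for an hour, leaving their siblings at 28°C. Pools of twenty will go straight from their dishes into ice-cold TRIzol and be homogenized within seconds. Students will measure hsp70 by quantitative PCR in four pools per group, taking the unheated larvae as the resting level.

Breaking up tissue before measuring a stress gene always makes me ask how long the cells stay alive. Given some minutes, they respond to the procedure and raise the supposed resting level. This happens in larvae digested on ice for half an hour, which transcribe both heat shock and cold-specific genes. Even agreement with a warm digest cannot validate that baseline, and sorting it out takes 4-thiouridine labeling of dissociating and intact animals.

Your larvae have no such interval. Homogenizing in TRIzol denatures their proteins, RNA polymerase included, so the RNA you extract is what they contained in the dish.

Expect low hsp70 in the unheated pools and a large increase in the heated ones. Have the students normalize to a stable reference gene and use the unheated siblings as their baseline, just as you intended.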